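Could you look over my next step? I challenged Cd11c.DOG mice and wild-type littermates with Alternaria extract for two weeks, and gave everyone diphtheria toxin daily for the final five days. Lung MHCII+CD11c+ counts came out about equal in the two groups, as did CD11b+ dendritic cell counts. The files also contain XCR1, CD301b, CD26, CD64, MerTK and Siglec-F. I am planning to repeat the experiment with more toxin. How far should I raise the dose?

Keep the dose where it is until you have regated. Several days of depletion in an inflamed lung can leave more CD64+ inflammatory dendritic cells (DCs) than controls have, enough to hold both your totals level while conventional DCs disappear.

1. Remove macrophages using MerTK, Siglec-F and CD64 in combination. Dumping everything CD64+ would discard the cells you need to see.
2. Gate XCR1+ cDC1s. Divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs, then find the CD301b+ cDC2s. Set boundaries on your challenged littermates.
3. For each subset, work out 1 − (mean DOG count / mean littermate count).
4. Add up the changes in absolute count, including unclassified cells, to see whether gains cancel losses.
5. Check that alveolar macrophages fell.

If cDC1s and CD301b+ cDC2s are well down, your regimen works, and you can report altered DC composition. Revisit dosing if cDC1s and alveolar macrophages persist. This offset is documented in only one fungal allergy model, so let your own subset counts decide.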